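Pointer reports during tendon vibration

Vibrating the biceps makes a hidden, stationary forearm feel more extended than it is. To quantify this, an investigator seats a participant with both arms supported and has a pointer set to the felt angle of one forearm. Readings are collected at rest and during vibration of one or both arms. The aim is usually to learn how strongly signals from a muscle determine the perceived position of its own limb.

The opposite arm is part of this measurement even though it makes no response. If the forearms lie parallel in front of the body, vibrating both biceps yields an illusion about a fifth smaller than vibrating the judged arm alone, a loss of some 2–3°. The likely reason is that the brain partly relies on the difference between aligned arms' spindle signals.

Choose the posture to suit the question. To study one limb, rotate the opposite forearm outward by about 90° at the same elevation, which leaves little of its influence. To study the interaction, include both postures, each with opposite-arm vibration on and off. Vibrate the judged arm in all four conditions and randomise at least three repeats, standardising the preceding contraction and letting baselines recover.

Express each illusion as the resting judgement minus the vibrated judgement, measured above horizontal. Then test within participants whether the one-arm minus two-arm difference is greater with parallel forearms.

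These sizes are provisional, and the degree of alignment required is unknown. Measure them afresh for visible or moving arms, other muscles, or brief vibration.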